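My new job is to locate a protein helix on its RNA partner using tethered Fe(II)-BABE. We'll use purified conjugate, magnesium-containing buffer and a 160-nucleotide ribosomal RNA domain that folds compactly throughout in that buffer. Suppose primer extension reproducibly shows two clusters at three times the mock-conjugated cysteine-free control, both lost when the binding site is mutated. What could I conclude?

There is nothing here to compete with the conjugate, so I should ask whether it could be cutting from incidental perches. That happens when a tolerant binder meets long stretches of open sequence. It's why a splicing regulator on pre-mRNA can map more clearly at tenfold excess in about 9% nuclear extract with ATP and creatine phosphate: extract proteins probably take those perches.

My RNA, however, is folded throughout, and purified components work for structured RNAs. Loss of both clusters in the mutant would also tie them to the proper site. I could conclude that both regions lie near the tether in the complex, even if they're far apart in sequence. I'll run the purified reaction as planned and use the clusters as proximity constraints for placing the helix.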